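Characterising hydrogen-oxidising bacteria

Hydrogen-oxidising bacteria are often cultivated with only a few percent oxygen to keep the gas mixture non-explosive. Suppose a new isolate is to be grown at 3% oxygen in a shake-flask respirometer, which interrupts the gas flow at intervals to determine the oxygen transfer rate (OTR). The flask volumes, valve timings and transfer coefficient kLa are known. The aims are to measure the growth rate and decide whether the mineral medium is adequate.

Expect the OTR to curve into its plateau over several hours. Someone accustomed to the abrupt corner seen in air may mistake this for nutrient shortage, or count it as exponential growth.

Transfer obeys OTR = kLa × (C* − C), where C is dissolved oxygen and the saturation value C* follows headspace oxygen. In a lean mixture, that oxygen falls appreciably whenever the valves shut, and also from cycle to cycle as respiration intensifies. The driving force therefore dwindles while demand rises.

Estimate the fraction lost per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), with R the gas constant and T absolute temperature. Examine the raw trace for drift as well, since small dips do not guarantee a corner.

Obtain the growth rate solely from the straight portion of ln(OTR) against time. Next, vary the fill: under transfer limitation, larger volumes slow sooner and plateau lower. Test the medium by increasing the suspected nutrient and seeing whether the bend moves.

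This expectation rests on limited methanotroph evidence, and cellular oxygen affinity may also shape the shoulder.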